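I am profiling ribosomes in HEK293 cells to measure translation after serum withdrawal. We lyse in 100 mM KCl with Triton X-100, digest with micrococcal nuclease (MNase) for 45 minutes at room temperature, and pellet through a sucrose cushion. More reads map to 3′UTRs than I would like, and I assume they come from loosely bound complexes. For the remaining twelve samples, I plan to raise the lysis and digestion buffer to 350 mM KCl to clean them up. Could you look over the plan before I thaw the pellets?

Stay at 100 mM and try a heavier digestion. Raising the salt will probably give you more 3′UTR reads, perhaps a fifth of all mRNA footprints. These fragments tolerate high salt, but nuclease destroys them more readily than coding footprints. Salt in the digest plausibly protects them by slowing MNase, although that mechanism is unproven.

1. Lyse a spare pellet, preferably with NP-40 and deoxycholate, since Triton X-100 tends to raise the 3′UTR share. Split the lysate and adjust it to 100 or 350 mM KCl, with 5 mM magnesium and 5 mM calcium.
2. At each salt concentration, run a mild digest of about 100 units for 45 minutes, an intermediate digest, and a heavy digest of 600 units for 2.5 hours. Keep RNA input and volume constant.
3. Judge digestion from sucrose gradients, footprint lengths and the share of reads from 18S rRNA. Equal units need not produce equal digestion in different buffers.
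4. Divide 3′UTR reads by all mRNA reads in each library. Expect this share to fall with lower salt and with heavier digestion. If the salt difference vanishes at matched digestion, enzyme activity is the likely cause.
5. Choose the condition that lowers the share while preserving monosomes, and use it for all twelve samples. Do not compare them directly with libraries made the old way.

If you need reading frames, avoid high-salt MNase and consider RNase I, which should also cut the 3′UTR share by roughly tenfold relative to a mild high-salt MNase digest. It has its own biases, since it favors short transcripts and can damage small subunits in high salt.

The evidence for the salt effect comes mainly from one laboratory, and results elsewhere are mixed. Let your pilot confirm its direction and size before you commit the samples.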